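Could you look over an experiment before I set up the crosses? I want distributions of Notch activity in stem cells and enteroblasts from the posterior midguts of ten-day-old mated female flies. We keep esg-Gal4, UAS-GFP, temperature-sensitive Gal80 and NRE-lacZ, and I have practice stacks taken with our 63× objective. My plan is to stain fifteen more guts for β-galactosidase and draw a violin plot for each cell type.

Build the crosses around E(spl)mβ-lacZ in place of NRE-lacZ. Your current reporter, also called Su(H)GBE-lacZ, misses the low baseline Notch activity of stem cells, so one violin would mainly show staining noise. Longer exposure is unlikely to help. The mβ reporter is strong in enteroblasts and generally detectable, though far weaker, in stem cells.

1. Request the line from another laboratory. Failing that, validate an mα or m3 readout. Avoid m8, which also oscillates independently of Notch.
2. Raise three groups at 18°C: reporter flies, reporter-free flies, and reporter flies with Notch RNAi under your esg-Gal4 and Gal80 system. Keep reporter dosage equal in the two groups that carry it.
3. Move all groups to 29°C as adults for up to a week, ending on day ten.
4. Stain for Delta, β-galactosidase and DNA. Score small Delta-positive cells as stem cells and their GFP-positive, Delta-negative neighbours as enteroblasts. Both express lacZ, so it cannot assign identity.
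5. On pilot guts, find settings that lift stem cells above reporter-free background. Add a lower, cross-calibrated exposure if enteroblasts saturate.
6. Erode each three-dimensional cell mask to limit spillover. Take the mean inside it and subtract the median of matching reporter-free cells.
7. Draw the violins from all corrected values, alongside the controls. An enteroblast cutoff would remove the stem cell signal.

The decisive check is that Notch RNAi brings stem cells close to background. Knockdown also produces stem-like clusters and eliminates bright enteroblasts, so reduced spillover could mimic that drop. Make sure that normal stem cells with no bright neighbour also carry signal.

Support for this reporter is qualitative, so validate the quantification on your own stacks and avoid quoting a fold difference in Notch activity. Because β-galactosidase is stable, your plots will describe accumulated transcription.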